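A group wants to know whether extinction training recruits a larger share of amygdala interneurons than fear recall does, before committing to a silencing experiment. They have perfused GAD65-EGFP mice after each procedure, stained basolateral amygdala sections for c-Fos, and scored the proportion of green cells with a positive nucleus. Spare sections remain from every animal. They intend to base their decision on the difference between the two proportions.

A cell enters this count by expressing EGFP. In cortex that is a good sign of an interneuron, but in the basolateral amygdala around a third of this line's fluorescent cells appear to be principal neurons. The measured proportion therefore comes from a mixture.

Let G be the number of green cells and p the excitatory fraction. There are pG principal neurons and at most (1 − p)G interneurons. If their c-Fos rates are E and I, and these two classes account for all the cells, the observed rate is

F = pE + (1 − p)I.

With the same p in both groups, the difference becomes

ΔF = pΔE + (1 − p)ΔI.

Thus, when p is near one third, a change confined to interneurons shrinks to two thirds of its size. A change in principal neurons can mimic, cancel or reverse it. Even knowing p leaves two unknowns, so cells must be identified individually. The procedure follows from this.

1. Stain spare sections from each mouse for c-Fos, CaMKII and interneuron markers, retaining the EGFP channel. Without the excitatory marker, principal cells would look like interneurons of unknown type.

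2. Calculate p as CaMKII-positive green cells over green cells examined. The starting value of one third has narrow support from one antibody, so confirm with Slc17a7 and Gad1 hybridization if possible.

3. Set the sample size. Obtaining N interneurons requires (1 − p)G ≥ N, so score at least N/(1 − p) green cells, initially about 1.5N.

4. Calculate I for each mouse as c-Fos-positive confirmed interneurons over all confirmed interneurons. Tabulate principal and unresolved cells separately.

5. Revisit staining and field selection if almost no excitatory cells turn up, and test whether adding unresolved cells alters the comparison.

The silencing decision should rest on ΔI, which describes the interneurons this line labels.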